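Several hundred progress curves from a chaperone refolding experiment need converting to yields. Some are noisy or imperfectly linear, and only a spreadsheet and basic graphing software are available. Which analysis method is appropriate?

Use linear regression over each curve's steepest sustained linear stretch, then express each slope as a percentage of the native control. This is easy to apply consistently to hundreds of curves.

Plot a dozen representative traces, including the highest chaperone concentration, and choose a window wide enough to suppress noise, ideally with at least ten points. Put time in one column and each curve in its own column, excluding any mixing disturbance. Copy the SLOPE function down and across to slide the window, then take each curve's MAX. Fit blanks and nearly flat traces whole, since MAX favours noise. Yield is 100 × (sample slope minus blank slope) / (native slope minus blank slope), using controls from the same run at the same enzyme concentration.

To find troublesome curves, calculate STEYX for scatter and compare slopes from the two halves of the window. Inspect those with unusual scatter or a difference above about 20%. Avoid filtering on R squared, which unfairly rejects low-activity samples.

Noisy but straight traces can take a longer window. For traces that flatten early, shorten it, or fit a quadratic with LINEST and take the initial slope. With an oligomeric enzyme, upward curvature may mean a reversibly binding chaperone is delaying assembly of nearly folded subunits, so early slopes would undercount yield as chaperone rises. Report lags separately, and treat traces still accelerating at the end as lower bounds. If activation takes about as long as refolding itself, it may reflect new folding during the assay, so use the earliest reliable stretch.

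Report means and standard deviations from independent refolding reactions, alongside spontaneous recovery. If changing the window slightly leaves your conclusions unchanged, the analysis is good enough.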